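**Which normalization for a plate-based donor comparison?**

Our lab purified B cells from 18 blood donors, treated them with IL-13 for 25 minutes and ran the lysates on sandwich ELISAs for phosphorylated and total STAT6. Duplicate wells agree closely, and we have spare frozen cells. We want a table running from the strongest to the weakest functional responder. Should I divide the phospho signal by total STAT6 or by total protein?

**Best answer**

Your lysates capture only the first 25 minutes, in cells from different people. Donors vary in a truncated IL-13Rα1 that triggers STAT6 phosphorylation while suppressing later responses, so either normalization can flatter poor responders.

Culture the spare B cells with and without 20 ng/mL IL-13 for about 24 hours, then stain for viability, CD19 and CD23. Rank by the percentage of live B cells positive for CD23 in treated wells minus that in the parallel untreated wells. Keep the ELISA as secondary. Donor evidence is thin, so plot both readouts to check their agreement.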